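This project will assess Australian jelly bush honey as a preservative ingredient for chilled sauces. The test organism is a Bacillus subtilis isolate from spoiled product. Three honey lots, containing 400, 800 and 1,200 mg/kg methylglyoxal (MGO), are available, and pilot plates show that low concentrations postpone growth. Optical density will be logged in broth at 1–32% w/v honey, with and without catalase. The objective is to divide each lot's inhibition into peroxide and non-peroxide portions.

The natural first analysis would assign all inhibition lost with catalase to peroxide. We will treat that as an upper estimate, because catalase can also lessen the effect of MGO itself. No general correction factor exists, so we will measure this for our isolate.

Each lot will be paired with an artificial honey of equal MGO content, identically diluted and tested with and without catalase. Untreated, catalase-only and sugar-only wells will accompany them.

Because delayed cultures usually catch up in density, the outcome will be time to 10% of the untreated maximum blank-corrected reading over 24 hours. Delay is that time minus the time in broth with equivalent catalase. Wells that never cross will be listed as over 24 hours and excluded from subtraction.

At each dose, P is the delay catalase removes from real honey, and R is the delay it removes from artificial honey. We will report approximately (P − R)/D to P/D, where D is the real honey's delay without catalase. Claiming peroxide activity will require P to exceed R beyond replicate error. Direct peroxide measurements will check this unvalidated adjustment, which assumes additive delays and comparable MGO behaviour in both materials.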